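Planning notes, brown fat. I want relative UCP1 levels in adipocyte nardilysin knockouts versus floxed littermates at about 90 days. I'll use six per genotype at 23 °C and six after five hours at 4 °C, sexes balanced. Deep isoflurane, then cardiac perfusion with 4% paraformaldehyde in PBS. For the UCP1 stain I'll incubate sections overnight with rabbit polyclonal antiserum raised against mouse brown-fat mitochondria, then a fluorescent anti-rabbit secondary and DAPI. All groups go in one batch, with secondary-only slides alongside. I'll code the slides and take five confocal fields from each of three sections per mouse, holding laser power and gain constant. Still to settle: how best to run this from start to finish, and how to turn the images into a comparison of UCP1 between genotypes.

An antiserum recognises whatever the rabbit responded to, and whole brown-fat mitochondria contain hundreds of proteins. UCP1 is abundant among them, but antibodies to ATP synthase, respiratory complexes and other carriers are also likely. These all occupy the same organelle, so convincing mitochondrial staining would say nothing about specificity. Secondary-only slides cannot reveal this binding either.

It won't cancel between genotypes. If nardilysin loss changes mitochondrial content, the signal could shift with no change in UCP1 per mitochondrion, while a real UCP1 difference could be diluted. This stain cannot give the comparison as planned.

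I'll switch to a UCP1-specific antibody and confirm that it leaves identically fixed UCP1-knockout brown fat unstained. After perfusion, I'll post-fix interscapular fat for a uniform time, section, block and stain in one batch, with TOM20 in a separate channel to track mitochondrial content. Coding and fixed settings stay, with no saturated pixels.

I'll measure background-subtracted intensity within cytoplasm, excluding lipid droplets and nuclei, and report UCP1 both alone and relative to TOM20. The fifteen fields will be averaged into one value per mouse, giving six per group. I'll model genotype, temperature and their interaction, adjusting for sex, and report knockout-to-control ratios with confidence intervals. Five hours of cold should change UCP1 protein only modestly.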